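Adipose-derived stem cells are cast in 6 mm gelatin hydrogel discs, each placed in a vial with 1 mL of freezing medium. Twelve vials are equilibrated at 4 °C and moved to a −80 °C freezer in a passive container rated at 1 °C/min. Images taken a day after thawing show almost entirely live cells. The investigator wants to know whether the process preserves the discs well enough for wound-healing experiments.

Declaring success now would count injured cells as healthy and treat an advertised rate as a measured one. The necessary checks follow from how each number arises.

Heat leaves a load of heat capacity C through insulation of thermal resistance R. Ignoring the heat released by ice formation, its temperature T in °C follows

dT/dt = −(T + 80)/(RC).

The rate thus depends on container, contents and current temperature. Integrating from −10 to −40 °C gives

time = RC × ln(70/40) ≈ 0.56 RC.

A container with one third of the RC cools in one third of the time, and equally rated products can differ by about that much. Since RC is unknown and ice complicates the curve, it must be recorded.

Put a logging probe rated for −80 °C in 1 mL of medium, alongside eleven filled vials, and seal the lid around the wire. Include the 4 °C step, and read every one to five minutes until stable. Plot about four runs. Because the slope flattens, calculate rate over a defined span: 30 °C divided by the time from −10 to −40 °C, which should be about 30 minutes. Reaching −80 °C within an hour is a warning. To slow cooling, raise R with insulation or C with thermal mass, then remeasure. Hold load, starting temperature and position constant, and wait at least as long as the slowest run before nitrogen transfer.

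The live stain reflects present membrane integrity, while injury unfolds over days. Therefore compare pilot discs with same-batch unfrozen discs at 24 and 96 hours after thawing. Look for a stable dead fraction, spreading, renewed growth and accumulating VEGF. Since density equals cells divided by volume, shrinkage raises it without division, so compare density times measured gel volume.

The model predicts temperature only. Evidence that rate alone explains delayed damage is limited, which makes the pilot essential.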